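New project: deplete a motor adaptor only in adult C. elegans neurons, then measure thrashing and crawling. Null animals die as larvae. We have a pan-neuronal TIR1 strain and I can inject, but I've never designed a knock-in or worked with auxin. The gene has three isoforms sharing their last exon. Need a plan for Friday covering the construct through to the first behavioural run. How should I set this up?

Tag the shared C-terminus with a flexible linker, AID* and GFP just before the stop codon, which covers all three isoforms unless that end is functionally important. GFP is worth its bulk here because whole-worm blots can miss neuronal depletion. Inject Cas9 RNP, cutting within about 10 bases of the stop, with a roller marker and about 25 ng/µl of melted PCR donor carrying 35 bp arms and a disrupted guide site. Screen F1s by PCR, sequence homozygotes, outcross twice and cross in TIR1. Allow six to eight weeks.

Test homozygotes against wild type early in both assays, since a partly defective fusion can support growth yet impair movement and mask auxin's effect. If they are slow or sick, replace GFP with HA and check depletion by immunostaining, or try the N-termini or an internal site.

Check your TIR1 allele. Wild-type needs 1 to 4 mM K-NAA or IAA in the plates, whereas F74G needs about 5 to 50 µM 5-Ph-IAA and leaks less. Keep plates dark and seed with concentrated OP50.

Transfer synchronised young adults at 20°C and image at 2, 6 and 24 hours to find when neuronal GFP disappears. Assay then and a day later, as transport defects can lag.

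Compare tagged TIR1, tag-only and TIR1-only worms, each with and without auxin. Untreated tagged TIR1 worms will reveal leakiness. Film 20 to 30 per group on three days, scoring blind. Count thrashes for 30 seconds after a minute in M9, and track crawling for two minutes on unseeded plates after a fixed settling time.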